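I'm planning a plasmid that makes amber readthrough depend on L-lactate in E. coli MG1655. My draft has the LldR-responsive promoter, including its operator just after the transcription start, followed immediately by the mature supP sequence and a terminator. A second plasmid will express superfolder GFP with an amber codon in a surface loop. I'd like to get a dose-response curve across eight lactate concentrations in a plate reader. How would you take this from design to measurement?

The usual approach is to attach the tRNA as you have and let RNase P remove the extra RNA, as it does with natural leaders. The flaw is that supP joined directly to this transcribed operator can be completely inactive, even with a working promoter and a correct gene. Your curve could be flat at every dose.

First, change the junction. Keep the operators in their present positions, and add a self-cleaving hammerhead ribozyme between the downstream operator and supP. Design it to cut immediately before the first nucleotide of the tRNA, with its 5′ arm complementary to the tRNA's opening bases. This arrangement has been used with your promoter and suppressor, and it restores inducible readthrough. Why it works is unsettled: it might remove a disabling extension, or act as a folded spacer that lets more RNA accumulate. A natural leader in that position has no such record and would need its own test.

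Second, stay with MG1655, which has no amber suppressor and has normal release factors. In a host without release factor 1, expect substantial readthrough even before induction.

Third, if you would like to keep your draft, compare four strains carrying the draft, the ribozyme version, a constitutive suppressor or no suppressor. Make sure the GFP is constitutive and that its single amber site tolerates leucine. Grow each strain with and without lactate, and divide fluorescence by optical density. This tells you which cassettes work, without settling the mechanism.

Fourth, choose from those results. The draft can stay if its induced signal is well above the no-suppressor background and its leak is acceptable. If it is weak and the ribozyme version works, take the ribozyme. Signal from the constitutive suppressor alone means you should recheck the promoter and ribozyme, while no signal anywhere means the assay needs attention.

If you order only one cassette for your eight concentrations, order the one with the ribozyme.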